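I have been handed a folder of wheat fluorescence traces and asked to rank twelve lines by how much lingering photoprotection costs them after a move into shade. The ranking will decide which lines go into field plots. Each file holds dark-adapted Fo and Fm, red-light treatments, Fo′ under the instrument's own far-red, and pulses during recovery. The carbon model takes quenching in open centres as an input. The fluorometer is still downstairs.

My ranking will inherit any error in the slight difference between Fo and Fo′. If this instrument's far-red boosts its measuring beam, Fo′ is too high and I will underestimate the cost of lingering quenching, by different proportions in different lines.

So I need the fluorometer before the model. I will restore the logged settings, switch far-red on and off over an inert fluorescent standard, and take the on/off ratio as g. A non-fluorescent blank will expose any offset.

I will divide the far-red portions of each trace by g and then remove a constant photosystem I component from everything. My model input is (Fo/Fo′ − 1) × Fm/Fo. Nobody measured that component, so I will try 20%, 30% and 40% of Fo and see whether the order holds.

I also want confirmation that relaxation between readings cannot distort. Using reopened recovery points, I will pair each Fm′ with the F′ immediately preceding it and regress Fm/F′ − 1 on Fm/Fm′ − 1 per leaf. Wherever that slope disagrees with my direct open-to-closed ratio, the line's rank stays provisional.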